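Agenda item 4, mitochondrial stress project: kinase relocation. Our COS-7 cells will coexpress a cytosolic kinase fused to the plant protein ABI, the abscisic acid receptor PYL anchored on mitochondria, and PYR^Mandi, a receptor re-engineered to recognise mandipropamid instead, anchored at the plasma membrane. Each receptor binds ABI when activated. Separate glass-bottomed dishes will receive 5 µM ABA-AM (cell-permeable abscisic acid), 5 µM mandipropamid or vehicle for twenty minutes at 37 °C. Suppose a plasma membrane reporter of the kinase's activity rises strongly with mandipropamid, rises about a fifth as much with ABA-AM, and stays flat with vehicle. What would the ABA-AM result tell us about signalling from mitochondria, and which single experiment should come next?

What I would record is reporter activity at the plasma membrane after adding a compound. To call that signalling from mitochondria, I need ABA-AM to send the kinase to mitochondria and nowhere else, and nothing in these three dishes shows where it went.

The flat vehicle dish makes solvent, handling and drift unlikely explanations, and separate dishes rule out carryover of mandipropamid. Ester hydrolysis or mild acidification could nudge a reporter, although at 5 µM that is not my first suspicion. Mitochondria lying near the cell surface, or a phosphorylated intermediate diffusing outwards, could produce a real signal within twenty minutes. But both explanations assume that each compound engages only its intended receptor.

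That assumption is the weak one. PYR^Mandi was built from an abscisic acid receptor, and gaining recognition of mandipropamid does not guarantee complete indifference to the original ligand. I am also supplying an ester, which may accumulate in cells and, before cleavage, fit the altered pocket differently from the free acid. Since both receptors bind the same ABI fusion, weak activation of PYR^Mandi would put kinase directly beside the reporter. A small recruited fraction could give a fifth of the response, even while images showed most of the kinase on mitochondria.

So imaging would not settle this, and a kinase-dead fusion would abolish the signal under either explanation. Removing mitochondrial PYL does separate them, because a mitochondrial route needs it, whereas direct recruitment should persist or even grow without a competing receptor.

The ABA-AM result would not yet establish signalling from mitochondria. Cross-activation of PYR^Mandi is a serious risk, though unproven. Next I will repeat the same three treatments in cells lacking mitochondrial PYL, alongside the complete system, with comparable kinase and PYR^Mandi expression. If the ABA-AM response persists, it does not require mitochondrial recruitment. If it disappears while mandipropamid still works, a mitochondrial origin is supported.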